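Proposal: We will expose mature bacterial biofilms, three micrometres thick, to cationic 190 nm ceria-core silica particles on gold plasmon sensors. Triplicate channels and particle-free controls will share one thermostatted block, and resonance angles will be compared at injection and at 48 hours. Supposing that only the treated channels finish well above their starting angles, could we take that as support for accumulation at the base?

Review: Thermal drift is the obvious objection, but the controls sit in the same block and would reveal it.

More interesting is that the signal sums opposing changes, so one can conceal the other. Particles near the gold raise the angle, yet it can fall for roughly eight hours regardless of penetration, probably as the biofilm loosens. That is why early judgements should rest on reflectivity at the dip minimum.

To mislead, however, this effect needs someone to read a flat or falling angle as absence. You would be interpreting a rise after two days. Loosening may well occur and shrink that rise, but it cannot create it. The inference is sound, so compare the angles as proposed.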